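Pectin panels are meant to reveal whether an enzyme prefers its substrate methylated. But these plant polymers also differ in length, and shorter chains are probably cut faster, so a fragmented, heavily methylated product can fake a preference.

Infrared indices estimate leaf water. Yet a wheat leaf's underside can read wetter than its top, probably because tissue structure affects the same wavelengths, although the leaf has only one water content. Both scores respond to something besides their target.

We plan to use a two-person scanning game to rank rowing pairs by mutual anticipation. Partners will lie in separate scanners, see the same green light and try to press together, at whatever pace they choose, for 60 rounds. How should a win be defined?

Any closeness score may have a second input, which then gets credited as skill.

| Score | Target | Other input |
|---|---|---|
| Cleavage rate | Methylation preference | Probably length |
| Index | Water | Probably structure |
| Wins | Anticipation | Similar reflex times |

Under the conventional margin, (RT1 + RT2)/8, where RT is response time, rowers who simply race can win without coordinating and be overrated.

Narrow the fast margins smoothly. With RT in seconds, use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise. Award wins when |RT1 − RT2| < (A1 + A2)/8. Tell players that responding quickly makes the task harder, withholding formula and breakpoint. Results across labs are mixed, so pilot racing against coordinating pairs, and tighten further if racers win as often.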